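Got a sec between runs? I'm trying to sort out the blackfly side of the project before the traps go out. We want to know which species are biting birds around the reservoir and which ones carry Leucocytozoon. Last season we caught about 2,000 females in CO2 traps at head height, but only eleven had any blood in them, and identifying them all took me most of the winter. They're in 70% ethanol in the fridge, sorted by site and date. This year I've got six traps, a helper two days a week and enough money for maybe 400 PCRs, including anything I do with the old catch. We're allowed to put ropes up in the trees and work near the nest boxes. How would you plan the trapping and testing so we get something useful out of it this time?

I'd move most traps into the canopy and collect at the nest boxes, because many bird-biting blackflies feed well above head height. Eleven fed flies is normal for CO2 traps, which attract hungry females, so don't rely on them for blood meals.

Run four traps in the canopy, at roughly 8 to 15 m, and two at head height beneath them for comparison, rotating among sites. Put them on pulleys and trap on your helper's two days, from dawn to dusk, from before hatching until a few weeks after fledging. For fed flies, aspirate inside and around occupied boxes, or use sticky cards behind mesh where birds cannot touch them. Check that your permit covers this, and try a few boxes first. If these yield little, sweep nearby vegetation for resting females.

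Sort into morphological groups, identify at most 30 randomly chosen flies per catch, and count the rest. Keep vouchers and have a specialist check them early. Store new flies in 95% ethanol at minus 20°C, and move the old catch into the same now.

I'd allow about 60 reactions for blood meals, 40 for COI barcoding of difficult groups, 240 for Leucocytozoon and 60 for controls and repeats. Nested PCR takes two reactions, so that buys 120 parasite tests, and check that sequencing is covered. Test unfed flies in pools of five from one species, site and period, switching to individuals if most pools are positive. Keep fed flies separate, using the abdomen for host identification and the thorax for parasites.

Start with the eleven old fed flies and about 20 pools of last year's likely bird biters, within that budget. They will show whether the DNA has survived and help you choose species and pool size. A positive unfed fly suggests an earlier bird meal, but only makes that species a candidate vector. Matching its lineage to local nestlings, or finding sporozoites in salivary glands, would strengthen the case.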